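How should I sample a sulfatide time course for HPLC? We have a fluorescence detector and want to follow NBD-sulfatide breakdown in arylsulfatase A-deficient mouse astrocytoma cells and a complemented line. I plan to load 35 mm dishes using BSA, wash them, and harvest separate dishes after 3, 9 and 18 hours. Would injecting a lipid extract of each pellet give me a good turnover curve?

Collect the medium at every harvest, and change how you load. A detector sees only what you inject, so released products are lost to HPLC just as they are to a thin-layer plate. Human fibroblast medium yields much more product signal than the corresponding cell extract, and your lines may behave similarly.

As for loading, BSA gives your deficient cells just a quarter to a third of the label obtainable with FuGENE HD. Prepare 5 nmol NBD-sulfatide in 1.5 µL methanol for every subconfluent dish, blend it with 1.5 µL FuGENE HD, and add it to the culture. Wash after 6 hours at 37 °C and start the clock when the fresh medium goes on.

Pass each collected medium through a conditioned C18 cartridge, rinse four times with 1 mL of 4 mM hydrochloric acid, and elute in 6 mL chloroform/methanol (1:1). Dry it and redissolve in your injection solvent. Assign peaks with NBD standards, paying particular attention to galactosylceramide. Inject medium and pellet extracts separately, and build each line's curve from their summed products.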